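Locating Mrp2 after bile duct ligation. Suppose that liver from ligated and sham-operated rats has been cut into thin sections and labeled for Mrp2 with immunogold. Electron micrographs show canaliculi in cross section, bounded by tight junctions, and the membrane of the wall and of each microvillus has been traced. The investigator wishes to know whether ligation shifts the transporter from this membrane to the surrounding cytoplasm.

Standard particle counting is suitable. Express canalicular label per micrometer of traced membrane, express cytoplasmic label per unit area, and compare groups with animals as replicates.

Thin confocal slices need more caution, because a faint canalicular center could represent either empty lumen or depleted microvilli. In those images, one omits the center and divides signal at the junctions by that in neighboring cytoplasm. Here the membrane is directly visible, and empty lumen adds nothing to its measured length. Central microvilli therefore belong in the count.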